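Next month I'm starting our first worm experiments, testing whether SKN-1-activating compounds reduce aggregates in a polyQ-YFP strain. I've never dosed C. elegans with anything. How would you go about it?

I'd dose on agar with killed OP50, since live bacteria can metabolise compounds. AM140 (muscle Q35::YFP) is a good starting strain because aggregates accumulate through early adulthood.

- Add compound to NGM cooled to about 55°C. Try 10, 30 and 100 µM, since uptake is poor, with matched DMSO at 0.5% or less. Seed with concentrated, washed, paraformaldehyde-killed bacteria.
- Synchronise by timed egg lay, then move 30 to 40 L4s onto each plate at 20°C. Transfer daily while they lay, avoiding FUdR because it affects proteostasis.
- First find doses that induce gst-4p::GFP (CL2166) within 24 hours without reducing feeding.
- Count aggregates blind in 20 to 30 worms per condition on adult days 2 and 4, across three independent experiments. Add thrashing as a functional readout.

Confirm hits with skn-1 RNAi, and check YFP levels, since lower expression also reduces aggregation. If compound is scarce or the reporter stays dark, try liquid dosing in 96-well plates.

Make drug plates fresh, as electrophiles can decay, and freeze stocks on arrival because polyQ lines can drift.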